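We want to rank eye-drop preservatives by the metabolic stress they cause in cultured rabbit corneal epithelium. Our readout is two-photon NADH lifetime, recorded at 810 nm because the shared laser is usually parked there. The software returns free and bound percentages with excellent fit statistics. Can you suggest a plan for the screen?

Retune to 720–750 nm first. Corneal epithelium is rich in keratin, which overlaps NADH in colour and location and interferes strongly from about 780 nm. Its roughly 1.5 ns decay enters your "bound" percentage without spoiling the fit, so you could end up ranking keratin content. Scan excitation from 725 to 810 nm in your epithelium and in stromal fibroblasts. Lengthening toward 1.5 ns only in the epithelium suggests keratin. This check matters because the evidence comes largely from solutions and skin cells. Blot for corneal keratins after each preservative, and treat the percentages as apparent.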